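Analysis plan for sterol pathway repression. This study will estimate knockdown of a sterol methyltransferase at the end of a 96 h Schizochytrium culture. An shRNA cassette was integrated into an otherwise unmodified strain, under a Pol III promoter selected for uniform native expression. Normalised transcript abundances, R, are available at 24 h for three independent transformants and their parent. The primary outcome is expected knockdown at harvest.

We will calculate K(24) = 1 − R_shRNA/R_parent and forecast K(96) ≈ K(24) − 0.20, substituting K(24)/1.2 if knockdown is weak. An unchanged value would be optimistic, since silencing declines with culture age in this host despite uniform native promoter expression. Missing RNA-dependent RNA polymerase may contribute, and the correction approximates what adding it regains. Because the magnitude is poorly established, forecasts will be labelled as estimates and tested with losses of 5–35 points, stopping at zero. Any conclusion that changes within that range will require a direct 96 h measurement.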